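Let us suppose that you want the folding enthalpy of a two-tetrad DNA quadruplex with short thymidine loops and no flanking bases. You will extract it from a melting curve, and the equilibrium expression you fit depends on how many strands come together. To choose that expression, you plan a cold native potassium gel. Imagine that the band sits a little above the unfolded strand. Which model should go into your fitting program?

You can't choose yet. Some of these DNAs fold alone in dilute solution and still run up there with multimers, and the wrong model gives the wrong enthalpy. So heat and cool at 0.2°C per minute, watching 295 nm. Hysteresis suggests multimers and rules out an equilibrium fit. Then watch the imino NMR signals after transfer into D2O. Monomers go silent immediately, whereas multimers retain several peaks overnight. Remember that your concentrated NMR tube favors association more than your cuvette does. Fit the model supported at the cuvette's DNA and potassium concentrations.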